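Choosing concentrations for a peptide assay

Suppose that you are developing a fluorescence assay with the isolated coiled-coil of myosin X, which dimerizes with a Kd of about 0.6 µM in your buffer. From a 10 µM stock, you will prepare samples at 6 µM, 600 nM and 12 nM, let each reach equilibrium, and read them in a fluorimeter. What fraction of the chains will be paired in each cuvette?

Use the ordinary mass-action calculation. With total chain concentration C and free monomer concentration M, conservation gives C = M + 2M²/Kd. Therefore:

M = (Kd/4) × [√(1 + 8C/Kd) − 1]

The fraction of chains in dimers is 1 − M/C.

This calculation can mislead when it is used to dismiss a single-molecule motility experiment. Full-length, mWasabi-tagged human myosin X, freshly diluted from about 10 µM to 7 nM, gives enough processive runs on actin to measure, although the coiled-coil Kd suggests only about 2% dimer. A prediction of no runs stretches a fragment's equilibrium constant to cover the behaviour of an intact motor.

Your assay involves no such stretch. The peptide is the one that the constant describes, and every sample has reached equilibrium, so its composition does not depend on the stock from which it came. The three monomer concentrations are 1.2 µM, 300 nM and about 11.6 nM. Design the assay around 80% of chains paired at 6 µM, 50% at 600 nM and about 4% at 12 nM.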